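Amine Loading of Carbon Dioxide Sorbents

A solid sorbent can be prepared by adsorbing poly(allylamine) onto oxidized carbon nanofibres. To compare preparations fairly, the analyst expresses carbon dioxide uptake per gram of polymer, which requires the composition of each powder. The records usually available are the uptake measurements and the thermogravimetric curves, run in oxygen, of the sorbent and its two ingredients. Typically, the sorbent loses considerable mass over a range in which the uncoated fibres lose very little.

Determine the loading from the sorbent's nitrogen content. Remove free polymer and any nitrogenous solvent or reagent, then dry and degas the powder. Obtain CHN analyses of the sorbent, the oxidized fibres and the polymer in the form applied, since the free base and hydrochloride differ greatly in nitrogen content. With each N expressed as a mass percentage,

polymer wt% = 100 × (N_sorbent − N_fibres)/(N_polymer − N_fibres).

Fibres make up the remainder. The equation assumes that binding leaves the polymer's composition unchanged, and the nitrogen gain must clearly exceed replicate scatter.

Oxidative mass loss is a doubtful substitute because an oxidized carbon support may burn along with its polyamine coating, well below its usual combustion temperature. Curves of the separate ingredients cannot reveal this interaction. On nanotubes, the apparent loading can be double or triple the actual value, an error that would make uptake per gram of polymer look correspondingly poor.

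The evidence is indirect and may not extend to every nanofibre. Suspect early combustion whenever the thermal loss substantially exceeds the nitrogen-based loading plus the fibres' own contribution.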